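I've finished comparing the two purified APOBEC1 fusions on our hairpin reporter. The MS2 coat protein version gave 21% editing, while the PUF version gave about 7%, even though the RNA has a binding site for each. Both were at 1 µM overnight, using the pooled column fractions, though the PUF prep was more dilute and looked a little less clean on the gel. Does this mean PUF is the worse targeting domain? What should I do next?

Not yet. My first suspect is the buffer that came with the protein. The more dilute PUF prep needed more volume to reach 1 µM, so it brought in more salt, plus imidazole if these were nickel fractions. Purified rat APOBEC1 fusions can be strongly inhibited by as little as 75 mM NaCl, which is what you get when a 300 mM fraction makes up a quarter of the reaction. That could account for a threefold gap, but not every fusion may be this sensitive, so check yours.

Work out the carryover (stock salt concentration × added volume / reaction volume), then repeat with the MS2 reaction topped up with column buffer to match the PUF one. If MS2 drops towards 7%, you have your explanation. For a fair comparison, exchange both into the same buffer and add equal volumes, aiming for about 20 mM final salt and incubating at 37 °C. Desalt small portions just before use, since the fusions may not store well in low salt.

The next possibility is that you added less active PUF fusion than you thought, because contaminants inflate total protein readings. Quantify the full-length bands against BSA standards on a gel, and check the RNA after incubation in case the dirtier prep contains RNase. If it does, or there are many truncation products, add a heparin or sizing step.

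Geometry could also favour MS2, since the two sites hold the enzyme at different positions relative to the edited C. Check that the PUF site is unpaired too, as PUF domains need single-stranded RNA. If the gap survives matched conditions, swap the sites or try a couple of spacings.

For the repeat, I'd run 0.1, 0.3 and 1 µM of each fusion, sampled at one hour, four hours and overnight, alongside reporters with each binding site mutated and a no-enzyme control. At 1 µM overnight, much of the editing could be untargeted, so the better domain is the one with the larger gain over its mutant site. Use amplicon sequencing if you can, because 7% is close to the Sanger noise floor. If PUF still lags, a gel shift will show whether it binds poorly or binds well but edits poorly.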